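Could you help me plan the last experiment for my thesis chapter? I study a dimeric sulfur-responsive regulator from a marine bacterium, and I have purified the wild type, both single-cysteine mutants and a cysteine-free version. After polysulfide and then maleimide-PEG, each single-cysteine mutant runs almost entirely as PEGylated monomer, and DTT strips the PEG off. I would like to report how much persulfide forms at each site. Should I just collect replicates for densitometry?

Your replicates need an unlabeled lane. A mutant fully crosslinked by a sulfur bridge can come apart during labeling and produce the very bands you describe, so PEG yield cannot measure preexisting persulfide.

Incubate all four proteins (20 µM, pH 8, 30 °C, 15 minutes) separately with 0.5 mM polysulfide, 1 mM DTT or 5 mM CuCl₂. From every reaction, load an unlabeled portion, one given 1–5 mM maleimide-PEG, and one given label followed by excess DTT. Use non-reducing SDS-PAGE and do not boil.

Do your densitometry on the unlabeled lanes first, taking dimer/(dimer + monomer) for each mutant, as they may differ greatly. Protein that starts monomeric and gains removable PEG supports a persulfide or longer chain. Dimer that turns into PEGylated monomer suggests a cleaved bridge, although that chemistry remains inferred. Copper-induced disulfides withstand labeling, so they cannot replace this check.

Finish with intact masses, with and without iodoacetamide, looking for +89 Da from trapped persulfide. Cover the dimer range, because MALDI monomer peaks do not exclude crosslinking.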